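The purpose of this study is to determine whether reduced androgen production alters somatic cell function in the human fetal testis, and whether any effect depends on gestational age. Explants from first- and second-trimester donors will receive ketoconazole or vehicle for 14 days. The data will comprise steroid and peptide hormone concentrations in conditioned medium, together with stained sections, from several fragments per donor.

**Primary comparison.** We will compare 1 µM ketoconazole with vehicle, both in 0.1% DMSO, using only cultures without added hCG or LH. Although universal hCG would seem more physiological, it can conceal suppression and leave the treated group androgen sufficient. No later adjustment could repair that. Unstimulated secretion is adequate for detecting inhibition, including in the second trimester.

The analysis will proceed in this order.

1. Responsiveness will be assessed in a separate arm given 1 IU/mL hCG. These values will never enter the vehicle mean.
2. Medium removed every 48 hours will form one 14-day sample per fragment for LC-MS/MS of testosterone and androstenedione. Transient effects will consequently be missed.
3. Percentage suppression will equal 100 × (1 − T/V), where T is the treated value and V is the same donor's mean vehicle value. Tests will be paired by donor within age groups.
4. Suppression must be established at each age before other outcomes are interpreted. For planning, we assume testosterone losses of about two thirds in early tissue and one third in later tissue. Weak suppression will prompt a dose pilot monitoring cord structure, cleaved PARP and BrdU.
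5. Secreted INSL3, AMH and inhibin B will be analysed in the same way, since normal staining does not establish normal function.
6. A 1 µM flutamide arm will test specificity. Similar peptide changes with unchanged testosterone will support an androgen-mediated effect.

**Limitations.** Null findings in older tissue could reflect either lower sensitivity or weaker suppression. The conclusions will not extend to longer or serum-free cultures, or to gonadotropin-stimulated secretion. Support for hCG interference is limited and varies by laboratory, so anyone applying this plan should first cross ketoconazole and vehicle with the presence and absence of hCG. Any amendment adding hCG will require that suppression persists in that check.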